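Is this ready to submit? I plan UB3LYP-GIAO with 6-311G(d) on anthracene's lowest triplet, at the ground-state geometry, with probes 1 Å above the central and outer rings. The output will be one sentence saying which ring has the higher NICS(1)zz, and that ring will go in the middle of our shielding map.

You're relying on a single approximation, whose own checks can't show how far another would move the answer. That causes trouble when the possible movement exceeds the margin behind a claim. UB3LYP places small-acene triplets about 10–30 ppm above full π-space CASSCF, enough to make anthracene's nonaromatic outer rings seem antiaromatic.

Your values will carry that bias, but you are only ranking them. The central ring lies tens of ppm above the outer ones with UB3LYP, CASSCF and UHF alike, so the choice of method can't change your sentence.

Submit it as written. Keep z perpendicular to the molecule, take −σzz at each probe, and centre the map on the ring with the higher value.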